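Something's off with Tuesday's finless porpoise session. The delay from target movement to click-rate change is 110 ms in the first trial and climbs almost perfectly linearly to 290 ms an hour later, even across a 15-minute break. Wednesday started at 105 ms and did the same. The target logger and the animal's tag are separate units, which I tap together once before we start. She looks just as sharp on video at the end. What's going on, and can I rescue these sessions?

Your two clocks are almost certainly drifting apart, and both sessions should be recoverable. Gaining 180 ms in an hour is 50 parts per million, which is plausible for two independent crystals. Fatigue wouldn't build at the same rate through a break, and Wednesday's reset is just what a fresh tap would produce.

Measure the drift on the bench with the same units and settings, ideally in water at pool temperature. Tap them together, then again every ten minutes for an hour or more. Plot tag time minus logger time against elapsed time. I'd expect a straight line rising about 3 ms per minute.

For each trial, multiply that slope by the time since the session's sync tap and subtract the result from the latency. Count from the tap, because the first trial already contains some drift. If it came five minutes after the tap, for example, Tuesday's 110 ms is really 95 ms.

You may also have sync points in the existing data. If the tag picked up noise from the target mechanism, or echoes showing the target starting to move, match those to the logger's events. Better still, measure latency directly from the echoes, which puts movement and response on one clock. This is also the check to use if the bench slope doesn't match.

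Failing both, fit latency against time since the tap and remove the slope. The intercept estimates her latency, but you lose the ability to test for a real trend within sessions, so say that in your methods.

From now on, tap at the start, in breaks and at the end, and interpolate between them. Three unevenly spaced taps are easy to recognise in both records.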